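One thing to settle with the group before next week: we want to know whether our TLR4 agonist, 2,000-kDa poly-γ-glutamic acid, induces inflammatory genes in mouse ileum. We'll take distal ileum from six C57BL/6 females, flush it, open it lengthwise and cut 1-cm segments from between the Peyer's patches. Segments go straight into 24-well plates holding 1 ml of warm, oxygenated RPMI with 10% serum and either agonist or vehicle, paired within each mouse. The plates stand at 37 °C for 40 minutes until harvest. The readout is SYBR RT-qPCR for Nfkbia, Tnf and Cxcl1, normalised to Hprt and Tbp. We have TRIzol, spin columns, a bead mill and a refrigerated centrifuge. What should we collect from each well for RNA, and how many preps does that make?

The natural choice is the tissue segment, so the question is whether the responding cells could end up anywhere else. Isolated ileum is fragile and does shed epithelium, which would matter if much of it were discarded with the medium. But stripping epithelium normally takes chelation and shaking, and deterioration in culture builds with time. Your segments go straight into warm, oxygenated medium containing calcium and serum, and stand for only 40 minutes. I would expect some loss from villus tips and cut edges, with most epithelium and the lamina propria, including its TLR4-responsive cells, staying in place.

Would pelleting the medium be worthwhile anyway? It would probably yield a small, variable amount of mucus and dying cells. Separate preps would double the work, and pooling would add poorer RNA for little gain. Secretion is no reason to extract the medium either, because although TNF and CXCL1 proteins leave the cells, the transcripts you are measuring stay inside.

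You could scrape the mucosa to reduce dilution by muscle, but that adds delay and variability on a 1-cm piece, and your question concerns the ileum as a whole. All three genes are rapidly induced, so 40 minutes is reasonable. Carryover of the anionic polymer should be small once the tissue is lifted out and the RNA purified, and appreciable inhibition would show as later Hprt and Tbp signals in treated samples. The ileum's abundant RNases do make speed at harvest important.

Collect the whole tissue segment alone, and bead-mill it immediately in cold TRIzol before phase separation and column cleanup. With one agonist well and one vehicle well for each of six mice, that makes 12 preps, analysed as six pairs. I am confident that this is the right material for so short an incubation.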